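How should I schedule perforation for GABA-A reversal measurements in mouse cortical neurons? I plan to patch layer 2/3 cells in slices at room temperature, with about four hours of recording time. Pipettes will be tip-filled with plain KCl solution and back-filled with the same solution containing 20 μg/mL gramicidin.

Best answer: You have limited hours and a wait that may end in nothing. That combination wastes time when good attempts succeed far sooner than the deadline, because only failures use the remainder. In living mouse cortex, with warm, fresh gramicidin at 80 μg/mL, usable patches open within about ten minutes, and slower ones reportedly never come good.

Your successes, however, should be slow too. You have cool slices and a quarter of that concentration, and the drug must first diffuse through the plain solution in the tip. These are ordinary slice conditions, so allow the ordinary 30–60 minutes after sealing. Follow series resistance with small voltage steps, and begin measuring once it settles low enough for your protocol.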